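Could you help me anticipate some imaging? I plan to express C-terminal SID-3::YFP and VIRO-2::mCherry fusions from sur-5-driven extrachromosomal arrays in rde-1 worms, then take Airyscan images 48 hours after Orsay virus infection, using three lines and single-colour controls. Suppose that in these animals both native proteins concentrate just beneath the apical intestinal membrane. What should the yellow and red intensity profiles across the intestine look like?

I start with the geometry: the apical membrane lines the lumen, so a line drawn across the intestine crosses it twice, near the middle.

Could the tags disrupt folding or binding? They could, but to change these profiles they would have to abolish targeting, and nothing here suggests that either protein needs a free C terminus to reach the cortex. Showing that the fusions support infection would take mutant rescue, but that is a separate question from where they sit.

I also wonder about overexpression from the arrays. It will probably raise the cytoplasmic background and may produce puncta in the brightest cells, but it is unlikely to erase apical enrichment in moderate expressers across three lines. Gut granule autofluorescence could add stray spikes, though these would be scattered through the cytoplasm and recognisable in the single-colour controls.

So I expect the yellow and red profiles to rise and fall together, with two peaks flanking a dark lumen and lower signal towards the basolateral edges. Where the lumen is narrow or the section grazes it, the peaks may merge into one. Peak heights will vary between channels and mosaic cells, but their positions should coincide, indicating a shared subapical location without proving direct binding.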